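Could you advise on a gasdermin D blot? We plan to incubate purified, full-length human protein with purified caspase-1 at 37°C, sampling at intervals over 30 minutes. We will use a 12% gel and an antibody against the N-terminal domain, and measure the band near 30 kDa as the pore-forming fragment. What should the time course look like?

Naming a band by its position can mislead, much as an unrelated fungal metabolite can pass for the hormone auxin on a chromatography plate. For that to happen, though, the sample must contain something else that runs there. Mycobacteria-infected THP-1 cells can supply it: they yield two fragments near 30 kDa, both seen by two antibodies, and an LPS plus nigericin reference is needed to pick out the canonical one.

Your tube contains one substrate and one protease, which cuts it at a well-established site. The other product is about 22 kDa and lacks your antibody's target. Expect the 30 kDa band to grow as the full-length band fades, levelling off if substrate runs out. Use ordinary densitometry within the linear range, and plot it against time.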